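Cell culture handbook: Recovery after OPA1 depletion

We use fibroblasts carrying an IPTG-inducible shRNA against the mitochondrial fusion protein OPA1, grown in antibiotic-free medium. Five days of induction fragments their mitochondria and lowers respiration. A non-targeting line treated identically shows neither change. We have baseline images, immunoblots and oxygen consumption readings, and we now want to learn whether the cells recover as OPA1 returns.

Use an ordinary washout. Washout can mislead when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively stress deficient cells. That case calls for an shRNA-resistant transgene at near-normal levels under continued drug, although the evidence is mixed and should be checked in an independently deficient model. These cells receive IPTG, which does not act on mitochondrial ribosomes, so removing it lifts no such stress.

1. Randomly assign induced wells of both lines to washout or continued IPTG, so that the groups start alike.
2. Rinse and feed all wells on the same schedule, because fresh medium can itself alter respiration. Include uninduced wells to define normal values.
3. Blot for OPA1 over the following week or longer, since silencing takes time to fade.
4. Score coded images and measure respiration per cell at the same times, so that expectations and growth do not distort the readings.
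5. Test the line × washout interaction across independent experiments. Recovery that is specific to the knockdown line and follows the return of OPA1 supports the usual conclusion that restoring it reverses the defects.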